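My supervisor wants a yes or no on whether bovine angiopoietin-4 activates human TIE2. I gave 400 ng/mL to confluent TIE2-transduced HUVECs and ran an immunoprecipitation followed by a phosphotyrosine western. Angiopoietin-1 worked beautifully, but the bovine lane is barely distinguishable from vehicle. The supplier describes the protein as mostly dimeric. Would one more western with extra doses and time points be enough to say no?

Another western could miss the same response. A largely dimeric ligand may activate only puncta of TIE2 where cells meet. If a tenth of the baseline signal triples, your whole band rises just 1.2-fold. A bright angiopoietin-1 lane does not show that you could detect that.

Spend the effort on coverslips instead.

1. Expose confluent cells for one hour to doses around 400 ng/mL. Include vehicle, angiopoietin-1, and angiopoietin-2 as a recruitment control.
2. Fix and co-label for pTyr992-TIE2, total TIE2 and DNA, then acquire matched, unsaturated images.
3. Mark several hundred randomly picked cell contacts per condition on coded images, with the phospho channel off.
4. Calculate (phospho − background)/(total − background) within each contact.
5. Compare experiment means with vehicle over at least three independent repeats.

A reproducible rise means yes, reported as weak, junction-localized agonism. Check that soluble TIE2 blocks it, as few ligands have been examined this way and no standard cutoff exists. Answer no, for this lot and these conditions, only if the junctions are also negative and your controls behave.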